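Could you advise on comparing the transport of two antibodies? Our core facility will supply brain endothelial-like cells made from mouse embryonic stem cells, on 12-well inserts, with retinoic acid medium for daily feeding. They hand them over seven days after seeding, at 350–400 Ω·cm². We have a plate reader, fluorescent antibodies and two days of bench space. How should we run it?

A two-day window made me pause, because short deadlines make late developers look incapable. Some cancer lines, for instance, seem resistant to an inhibitor of the enzyme MTAP on day six but prove sensitive by day twelve. Your cells take about a week to tighten, and testing them soon after seeding risks leakage that hides differences between antibodies.

That error needs some maturing still to be done, and yours will have finished at the facility. The plateau lasts beyond your two days.

Run an ordinary assay on arrival or the next morning. Add each antibody above the cells, sample below at intervals, and divide the accumulation rate by area and starting concentration. Include the usual blank filters and a non-transported antibody.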